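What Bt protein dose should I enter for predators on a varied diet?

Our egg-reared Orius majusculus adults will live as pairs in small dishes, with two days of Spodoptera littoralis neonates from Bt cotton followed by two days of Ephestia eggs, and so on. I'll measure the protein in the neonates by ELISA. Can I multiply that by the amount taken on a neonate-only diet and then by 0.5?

That would probably overestimate the dose considerably. With eggs in the rotation, these bugs remove only about a third as many neonates per prey period, on Bt and ordinary cotton alike.

Tally removal per living bug under both schedules, offering the same surplus and correcting for losses without predators. Run eggs alternating with no prey too, because healthy bugs may owe nothing to the caterpillars. Turning removal into ingested protein remains unproven, so present a count-based dose as a first estimate and use neonate-only feeding for your worst case.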